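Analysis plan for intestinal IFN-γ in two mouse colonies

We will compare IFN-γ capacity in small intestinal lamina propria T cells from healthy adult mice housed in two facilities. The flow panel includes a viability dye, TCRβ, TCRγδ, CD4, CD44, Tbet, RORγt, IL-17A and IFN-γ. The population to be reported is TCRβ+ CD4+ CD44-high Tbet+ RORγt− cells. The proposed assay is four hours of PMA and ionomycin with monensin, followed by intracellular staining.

The standard stimulation will be used as proposed. It falls short when the target is intestinal RORγt+ γδ T cells, whose IFN-γ capacity is best revealed by 3 hours of IL-23 beforehand. Our gate instead selects conventional Th1 cells, which readily make IFN-γ in response to PMA and ionomycin, so no priming is needed.

For each mouse, we will calculate the IFN-γ+ percentage of live gated cells and subtract the value from its monensin-only well. We will then compare the colonies, accounting for shared cages, and state the stimulus with the results.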